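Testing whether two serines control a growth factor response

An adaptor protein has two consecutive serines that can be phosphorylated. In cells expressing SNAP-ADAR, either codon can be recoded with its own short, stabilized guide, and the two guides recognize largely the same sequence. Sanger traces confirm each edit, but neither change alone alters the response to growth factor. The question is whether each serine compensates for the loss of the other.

Testing compensation requires protein with both changes, and the simplest route is to transfect the two existing guides together. Building a dual-site guide or staggering delivery presumes that one guide stays bound and blocks the other. These guides appear instead to depart after editing, although direct evidence is limited.

Mix them at their validated doses, starting around 13 nM each. Repeat at 48 hours and stimulate at about 72 hours, adjusting for the adaptor's turnover. As controls, pair each with a non-overlapping, enzyme-recruiting guide at equal total dose. Sequester residual guides with complementary DNA before reverse transcription, then measure G/(A+G) at both sites. Stagger or redesign only if editing falls specifically with the overlapping pair. If it falls with any partner, titrate the dose.

Before interpreting signaling, note that yields p and q put the doubly edited fraction between max(0, p+q−1) and min(p, q). If each is about half, independence predicts only a quarter. Sequence individual amplicons to find that fraction, since an unchanged response may simply reflect too little doubly altered protein.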